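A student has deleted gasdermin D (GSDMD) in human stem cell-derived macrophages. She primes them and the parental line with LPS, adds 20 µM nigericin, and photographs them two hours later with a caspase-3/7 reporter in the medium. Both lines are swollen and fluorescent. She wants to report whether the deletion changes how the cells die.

**1. Does the swelling establish lytic death?**

No. Nigericin can make GSDMD-deficient mouse macrophages look necrotic while their apoptotic caspases are active, probably through its own osmotic effects. Her pictures could therefore hide apoptosis.

**2. Does the fluorescence establish apoptosis?**

No, because pyroptotic cells also turn the reporter on. She needs each cell's lag, which is propidium iodide (PI) onset minus reporter onset. Shrinkage and fragmentation with a lag clearly above the parental range indicate apoptosis, even if lysis follows. Swelling with simultaneous signals indicates primary lysis. Conflicting cells are ambiguous.

**3. What should she do next?**

Above all, she should try 5 mM ATP as the trigger. She should load primed cells with reporter and 0.1 µg/mL PI two hours beforehand, record a baseline, and image every few minutes from stimulation until beyond two hours. ATP itself causes blebbing, so she needs an NLRP3-inhibited control and must disregard transient blebs. This advice comes from mouse cells, and laboratories report mixed results, so she should first pilot both triggers and confirm that her cells respond to ATP.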